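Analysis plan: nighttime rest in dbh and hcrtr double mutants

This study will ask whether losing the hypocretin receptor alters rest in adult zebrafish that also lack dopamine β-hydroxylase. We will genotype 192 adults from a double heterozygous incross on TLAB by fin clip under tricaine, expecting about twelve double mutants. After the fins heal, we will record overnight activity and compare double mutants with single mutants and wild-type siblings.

Adult dbh homozygotes occur at Mendelian frequency but, in uncontrolled observations, often die after clipping under 0.16 mg/ml tricaine while surviving 0.08 mg/ml. Standard genotyping could thus deplete two comparison groups. We will use 0.08 throughout, handling briefly and gently. Because its suitability for double mutants and siblings is unknown, unresponsiveness will be verified before each cut. Depth, exposure time, recovery and deaths will be recorded before typing, then tabulated by genotype. Light anesthesia or deaths concentrated among dbh homozygotes will halt clipping for veterinary review. Otherwise, the half dose will be retained.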